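Does everything that glows in a dopamine reporter mouse make dopamine? With Pitx3-eGFP, some labeled midbrain neurons have little or none of the machinery. Sequence the sorted cells together, and their genes for other transmitters are ascribed to dopamine neurons. Whenever one marker defines a population, that population inherits the traits of everything else marked.

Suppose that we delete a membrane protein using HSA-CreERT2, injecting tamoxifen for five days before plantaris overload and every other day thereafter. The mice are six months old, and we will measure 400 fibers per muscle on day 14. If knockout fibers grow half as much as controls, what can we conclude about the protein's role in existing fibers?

Again a single marker does the selecting, in conditions where other cells may share it.

| Part | Midbrain | Overloaded muscle |
|---|---|---|
| Selector | Pitx3 | HSA promoter |
| Target | Dopamine neurons | Existing fibers |
| Also selected | Other neurons | Differentiating satellite cell progeny |
| Misassigned | Transcripts | A possible fusion defect |

The shortfall therefore cannot be pinned on existing fibers. This driver's specificity depends on satellite cells being quiescent, and injections during overload appear to delete in their progeny, probably ahead of fusion. Dose only on days −18 to −14, and measure expression returning to fibers by in situ hybridization. As evidence across laboratories is inconsistent, check sorted differentiating cells for recombination on days 3–7.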